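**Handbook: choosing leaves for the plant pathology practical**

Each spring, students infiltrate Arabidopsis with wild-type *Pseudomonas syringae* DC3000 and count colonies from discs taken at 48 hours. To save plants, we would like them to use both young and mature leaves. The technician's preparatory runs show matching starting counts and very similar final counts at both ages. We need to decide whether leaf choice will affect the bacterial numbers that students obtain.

Rejecting these counts would waste good data. Wild-type DC3000 can conceal differences in basal resistance, probably through coronatine, so resistance comparisons need a coronatine-deficient strain too. Our question concerns only wild-type numbers, which were measured directly.

1. Calculate the difference between ages in mean log₁₀ CFU/cm², with a confidence interval, because noisy averages can agree by chance.
2. Allow both ages if that interval excludes any gap large enough to affect the exercise, since either will then serve.
3. Recheck with each year's plants, because age effects differ among labs.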